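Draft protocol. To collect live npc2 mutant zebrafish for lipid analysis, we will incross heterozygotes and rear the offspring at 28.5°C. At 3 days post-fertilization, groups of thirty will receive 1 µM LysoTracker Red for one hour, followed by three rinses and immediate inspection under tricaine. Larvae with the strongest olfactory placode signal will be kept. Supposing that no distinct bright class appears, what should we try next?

Comments. The draft looks for contrast while every animal is at its most heavily labelled. Wherever two groups take up a marker similarly but release it at different rates, the contrast grows as the overall signal falls. Adding more marker may simply brighten both.

Here, freshly stained siblings could conceal the mutants, leading you to abandon a usable stain or dilute your lipid samples with normal fish. At this age, npc1 nulls are only slightly brighter than siblings at first, yet can be picked by their persistently bright placodes after two hours without dye. An enlarged lysosomal compartment is the probable reason. Since npc2 acts in the same cholesterol export pathway, it may behave similarly, which you can test as follows.

1. Keep the stain unchanged, and include known wild types.
2. After rinsing, hold larvae individually in dye-free egg water, dark and at 28.5°C.
3. Score at one, two and three hours, noting when the wild types fade.
4. Genotype bright and dim larvae.
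5. If lasting fluorescence tracks homozygosity, sort at the interval with the best purity and recovery.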